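**Interpreting a weak response**

When a reagent aimed at the inner face of a membrane transporter only halves binding, it is tempting to conclude that modified protein still half works. In fact, too little reagent may be entering the cells. With enough detergent to open the membrane, inhibition can become complete.

Likewise, an antibiotic can appear useless against bacteria in tubing implanted under a mouse's skin, yet reduce their numbers when the tubing is split lengthwise. Tissue plugs probably keep it out of intact pieces. Both measurements mix sensitivity with delivery.

**Exercise**

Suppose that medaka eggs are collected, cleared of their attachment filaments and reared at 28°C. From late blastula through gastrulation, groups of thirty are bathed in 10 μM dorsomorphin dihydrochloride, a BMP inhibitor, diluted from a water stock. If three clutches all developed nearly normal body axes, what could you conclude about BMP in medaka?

**Solution**

You could conclude very little. The treatment is applied outside an enclosure, and a sheltered target looks like an insensitive one. Here the egg envelope, or chorion, stands where the membrane and plugged tube stood, so the error would be to understate the need for BMP.

In zebrafish, this salt at 10 μM moderately dorsalizes dechorionated embryos but reportedly does much less to intact ones, probably because entry is limited. Zebrafish should therefore be dechorionated before dosing. For medaka this is only a suspicion, so divide one clutch into intact and dechorionated groups, each given drug or water. Use a medaka method, normally involving hatching enzyme, since detergent would damage living embryos. Compare the frequency and severity of dorsalization. If the chorion interferes, the uncovered embryos should respond more strongly.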